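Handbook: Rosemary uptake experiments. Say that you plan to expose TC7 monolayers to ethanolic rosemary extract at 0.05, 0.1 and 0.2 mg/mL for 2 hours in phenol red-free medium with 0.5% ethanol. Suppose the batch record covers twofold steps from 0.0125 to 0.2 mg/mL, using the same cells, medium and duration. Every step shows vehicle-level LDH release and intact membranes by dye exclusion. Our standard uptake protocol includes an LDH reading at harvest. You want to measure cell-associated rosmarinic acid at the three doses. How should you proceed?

Use all three doses as planned. Dose selection can go wrong when a reassuring result at a high concentration is taken to cover lower ones that nobody has tested, because an ethanolic plant extract can give more leakage partway down its range than at the top. Here, each working dose has its own result under the intended conditions, and dye exclusion confirms membrane integrity independently of the LDH chemistry. No further tolerance work is needed.

1. Take the extract batch named in the record and grow the monolayers as usual, so that the existing results apply to your experiment.
2. Prepare 10, 20 and 40 mg/mL solutions in ethanol. Diluting in the stock solvent lets you add the same volume for every treatment.
3. Add 5 µL of each solution to 995 µL of warm phenol red-free medium, scaling up as needed. This gives the three working doses, all with 0.5% ethanol.
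4. Assign replicate wells to each dose and to medium-only, vehicle and full-lysis controls. The first two controls show any solvent effect, and the third defines complete release.
5. Rinse the monolayers, apply the mixtures and incubate for 2 hours, the period that the record covers. Stagger the additions so that every well receives the same exposure.
6. Collect the medium for the routine harvest reading. Calculate percentage LDH release as 100 × (treated − vehicle) / (lysis − vehicle), and apply your usual limit, such as 10%. This documents the condition of the wells that supply your data.
7. Wash the cells promptly with cold buffer to remove residual dosing medium, then harvest them for rosmarinic acid and protein measurements.
8. Divide the rosmarinic acid content by the protein content to allow for differences in cell mass, and report the results for 0.05, 0.1 and 0.2 mg/mL.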